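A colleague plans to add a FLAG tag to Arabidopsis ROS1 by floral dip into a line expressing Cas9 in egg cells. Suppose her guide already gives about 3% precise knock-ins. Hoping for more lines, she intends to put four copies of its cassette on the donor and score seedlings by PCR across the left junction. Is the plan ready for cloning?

She should keep one cassette. At ROS1, using three or four lowers precise knock-ins severalfold while junction positives stay high, so her screen would hide the loss. Results differ between labs, and she can check hers by transforming one-cassette and three-cassette versions side by side, with the same donor and Cas9 line, starting with several hundred T1 plants each. A plant counts only if primers outside both homology arms amplify the correct full-length allele. Meanwhile, the tagging should go ahead with her existing guide in a single copy.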